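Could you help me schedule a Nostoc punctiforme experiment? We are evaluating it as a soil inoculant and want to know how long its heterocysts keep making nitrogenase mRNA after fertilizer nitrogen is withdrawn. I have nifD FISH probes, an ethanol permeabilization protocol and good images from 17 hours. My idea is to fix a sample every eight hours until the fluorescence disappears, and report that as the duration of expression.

A fluorescent cell appears in your images only when it contains the transcript and lets the probes in. Heterocyst development can change both conditions. In Anabaena, signal can vanish roughly a day after nitrogen withdrawal and reappear a day later, probably as the completed envelope becomes leakier. Your stopping rule could mistake that interruption for the end of expression.

I would proceed this way:

1. Keep your eight-hour spacing, but continue through at least 48 hours regardless of blanks. Go longer if your Nostoc differentiates slowly.
2. Assign stages from morphology alone. A cell with faint pigment fluorescence and a thick envelope is mature, even if it labels brightly. Late signal need not come from newly differentiating cells.
3. Plot the proportion labeled separately for proheterocysts and mature heterocysts.
4. At each harvest, reserve material for a ribosomal RNA probe to test entry and for nifD RT-qPCR to test expression.

I cannot promise that Nostoc has the same gap, so treat this run as mapping it. Any cells that recover might also be an unrepresentative older group.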